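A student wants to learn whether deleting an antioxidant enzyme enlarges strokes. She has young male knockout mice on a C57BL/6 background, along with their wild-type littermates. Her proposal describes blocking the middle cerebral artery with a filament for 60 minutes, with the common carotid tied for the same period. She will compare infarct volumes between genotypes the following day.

The carotid tie matters on this genetic background.

**What can it do?** Many C57BL/6 mice need carotid flow for their posterior cerebral artery. Closure can infarct the hippocampus and thalamus, roughly doubling lesions and obscuring genotype effects.

**What should she do instead?** She should keep the common carotid open, temporarily tie the pterygopalatine artery to restrict collateral flow, and use a 1.5 mm coating to spare the posterior artery's origin.

**Is success assured?** No, findings vary among laboratories. She should first examine posterior sections from pilot mice of both genotypes.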